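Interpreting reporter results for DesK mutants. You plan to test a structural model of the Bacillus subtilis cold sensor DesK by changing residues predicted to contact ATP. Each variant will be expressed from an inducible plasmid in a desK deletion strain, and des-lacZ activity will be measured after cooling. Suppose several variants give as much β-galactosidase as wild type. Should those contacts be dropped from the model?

**Possible cause.** The residues may matter little, or the reporter may be missing a defect. Plasmid-expressed variants of Vibrio harveyi CqsS can give normal reporter output despite much fainter autophosphorylation bands in vitro. Whether that extends to DesK has to be tested.

**Main check.** Purify the normal-looking variants, wild type and an inactive control in the same way. Incubate equal amounts with [γ-32P]ATP under identical conditions, run a gel, and compare labeling relative to protein loaded.

**Further checks.** Compare a known weak variant, wild type and the inactive control in cells at native and reduced expression. Lowering expression is a reasonable first attempt, though an unproven one. If the weak variant separates, retest your mutants under that condition. If it never does, run the labeling at both low and millimolar ATP. Recovery at high ATP points to assay conditions. A lasting defect could mean either masking by the reporter or rescue by the native membrane.

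**Action.** Describe weakly labeled variants as "impaired in vitro," and drop no contact on β-galactosidase results alone.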